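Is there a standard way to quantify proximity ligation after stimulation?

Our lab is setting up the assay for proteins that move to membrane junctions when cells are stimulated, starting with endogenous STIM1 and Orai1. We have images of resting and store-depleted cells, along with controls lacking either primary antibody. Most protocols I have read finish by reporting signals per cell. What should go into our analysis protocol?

Write in a pilot that compares count, area and intensity, and use it to fix the primary readout before testing anything else. No single measure is established for every system. Some labs see more STIM1–Orai1 signals after depletion, while others see larger ones with little change in number. Nobody has tested why. Counting alone can therefore miss a change in association.

Prepare resting and stimulated controls together, with equal amplification times, and image them without saturation. After background subtraction, apply a common threshold based on the single-antibody slides, checking that resting signals remain. Use Fiji's Analyze Particles inside independently drawn cell outlines. Exclude tiny noise, but keep large or irregular objects whole, since they may be the response.

For each cell, save signal number, total area and integrated intensity. Mean signal area is total area divided by number, provided there is at least one signal.

Repeat the pilot and keep the measure that distinguishes the controls most consistently. That may well be count. Do this again for each new cell type or clustering pair.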